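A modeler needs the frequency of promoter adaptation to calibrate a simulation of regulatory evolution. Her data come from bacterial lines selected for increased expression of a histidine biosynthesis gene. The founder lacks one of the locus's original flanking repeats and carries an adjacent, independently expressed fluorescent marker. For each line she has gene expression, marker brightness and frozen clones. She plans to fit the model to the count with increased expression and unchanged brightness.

Selection rewards copies of the gene and is indifferent to the marker. Duplications ending between them therefore succeed, and these form even without flanking repeats. Hence:

Her count = promoter mutants + marker-excluding amplifications + other changes.

Useful substitutions are so rare that the second term can dominate. Marker brightness cannot separate the terms, so she needs qPCR of the gene itself. Each ideal cycle doubles product, giving copies = 2^(−ΔΔCt), with ΔΔCt being gene Ct minus distant single-copy reference Ct, less the founder's difference. She should fit only after measuring dosage and sequencing those clones' promoters.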